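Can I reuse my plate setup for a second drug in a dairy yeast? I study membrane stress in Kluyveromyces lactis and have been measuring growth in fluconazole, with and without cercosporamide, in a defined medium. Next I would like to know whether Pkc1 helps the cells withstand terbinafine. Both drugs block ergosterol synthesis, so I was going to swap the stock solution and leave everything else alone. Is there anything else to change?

Yes, start with staurosporine as your inhibitor. Two drugs can hit the same pathway and still behave differently alongside a third compound.

Your proposed pair is a known concern in Candida albicans. Cercosporamide works there with fluconazole, but can show no enhancement of terbinafine even though Pkc1 supports tolerance to it. It reportedly makes hypersensitive mutants resistant to terbinafine, too. You could get two overlapping curves and dismiss a kinase that matters. The evidence is slim and the cause unproven, so check what happens in your species and medium as follows.

First, grow your yeast in staurosporine alone, doubling from about 5 to 1,000 ng/mL. Pick the highest dose that retains around 90% of growth. The 37.5 ng/mL used with terbinafine for C. albicans in YPD is only a landmark.

Next, set up terbinafine dilutions with and without your chosen dose. Go low enough that some wells with terbinafine alone keep more than half their growth. Measure OD600 after 48 hours at 30°C.

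Then subtract the blank and divide each series by its own zero-terbinafine well, so that the combination is compared with staurosporine alone. Find the lowest concentration leaving 20% growth or less. That is the MIC80, and you are looking for it to drop.

If it doesn't, ask two separate questions. Is the inhibitor active? Test it with a known partner, such as micafungin. Is it compatible with terbinafine? The micafungin plate cannot answer that. Look at inhibitory terbinafine concentrations and see whether adding the inhibitor improves growth, which signals antagonism. If you have a hypersensitive strain, see whether the inhibitor rescues it. Rescue means your negative says nothing about Pkc1 and you should switch compounds. Apply these checks to cercosporamide too if you run it alongside.

A negative that survives them may be real. A positive will still need genetic backing, since staurosporine blocks plenty of other kinases.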